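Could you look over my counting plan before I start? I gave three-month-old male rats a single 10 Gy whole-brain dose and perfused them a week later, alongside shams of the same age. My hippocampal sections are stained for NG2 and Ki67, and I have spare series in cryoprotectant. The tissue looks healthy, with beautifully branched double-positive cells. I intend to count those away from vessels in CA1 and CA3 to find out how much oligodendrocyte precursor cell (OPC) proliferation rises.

Your double-positive cells can arise from two sources, dividing OPCs and dividing microglia. Microglia can label for NG2 and keep their branches while dividing, even in healthy-looking tissue. At your dose, age and interval, expect roughly eight times as many dividing microglia as in shams. Avoiding vessels removes only pericytes, so your plan would probably exaggerate the OPC response.

1. Stain a spare series from both groups for Ki67, NG2 and Iba1 together. CD68 misses too many microglia to substitute.
2. Collect confocal stacks at about 0.5 µm steps. Accept a marker only when it surrounds the Ki67+ nucleus.
3. Assign every Iba1+ cell to microglia or macrophages. Call nonvascular NG2+/Iba1− cells presumptive OPCs.
4. Stain further sections for NG2, Iba1 and PDGFRα, and confirm that nearly all NG2+/Iba1− cells express PDGFRα.
5. Report both dividing populations per cubic millimeter, keeping CA1 and CA3 separate.

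The share of dividing microglia carrying NG2 is not well established, so also record what fraction of NG2+/Ki67+ cells is Iba1+ in each group.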